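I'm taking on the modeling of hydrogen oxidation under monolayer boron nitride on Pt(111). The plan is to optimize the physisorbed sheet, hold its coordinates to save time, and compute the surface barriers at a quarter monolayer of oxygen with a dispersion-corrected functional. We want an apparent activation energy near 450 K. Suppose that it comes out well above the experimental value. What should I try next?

Before shopping for functionals, I should examine what I will have decided by hand: the location of a barely attached layer throughout a reaction. A layer held rigid cannot rise over adsorbates, which probably makes it too repulsive. Nor can it move sideways, so each transition state must accept whatever happens to be above it.

For my boron nitride, the missing lift might explain a high value. The lateral error could go either way. With a silica bilayer on ruthenium, it can reach about 0.7 eV for a single step, apparently through alignment with ring centers. I can only suspect something similar here, but changing functionals until the number fits could conceal it. Full relaxation alone would just substitute the assumption that the whole sheet slides freely.

My next move will therefore be a pair of pathways from the optimized start. One will have an unconstrained sheet, whose displacement I'll record. The other will have every boron and nitrogen fixed in x and y but free in z. Adsorbates and upper platinum layers will relax in both.

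I'll also add hydrogen entry and water escape, at edges or defects as appropriate, since surface barriers alone omit supply. Each series gets its own bands and kinetic model. Comparing their apparent activation energies should show whether registry matters, and if they differ I'll set the whole interval against experiment.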